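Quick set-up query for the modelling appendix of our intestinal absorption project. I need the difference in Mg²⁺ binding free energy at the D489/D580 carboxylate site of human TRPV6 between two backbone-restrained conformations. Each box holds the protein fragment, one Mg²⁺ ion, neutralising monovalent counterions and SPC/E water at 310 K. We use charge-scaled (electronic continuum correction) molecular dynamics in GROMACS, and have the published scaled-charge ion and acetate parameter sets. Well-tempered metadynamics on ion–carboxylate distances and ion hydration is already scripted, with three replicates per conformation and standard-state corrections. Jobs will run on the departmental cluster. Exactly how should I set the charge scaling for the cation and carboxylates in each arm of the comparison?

Charge scaling represents the electronic screening that a fixed-charge model leaves out. The factor is one over the square root of water's high-frequency dielectric constant, about 1.78, giving 0.75. SPC/E already has effective charges, so it needs no further scaling, and working at 310 K barely changes the factor.

Picture the magnesium starting in bulk water. Its hydration depends on both its charge and its Lennard-Jones parameters, so the scaled charge must stay with the size fitted for it. As it approaches the site, it displaces counterions and eventually exchanges water for carboxylate oxygen. Scaling only the cation would leave that attraction about a third stronger than in the consistently scaled model. The carboxylates and counterions therefore need the same treatment, as do other charged groups that the ion can feel.

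Acetate is a reasonable model for the aspartate side chain, but its methyl group is not identical to the residue's methylene. Copying charges can therefore leave a small remainder, which belongs on that methylene so that the backbone stays unchanged. With every formal charge scaled equally, the original number of counterions still neutralises the box.

Once bound, the ion may contact different numbers of oxygens in the two conformations, so force-field errors need not cancel completely. Greater burial does not justify a different factor, however, because electronic screening is similar in protein and water. Separate factors would mix a model change into your conformational difference. Slow water exchange on entry and exit is already addressed by your hydration coordinate and replicates.

Use 0.75 identically in both arms: Mg²⁺ at +1.50, each deprotonated aspartate at −0.75, and counterions and other singly charged groups at ±0.75. Use the matching scaled-set Lennard-Jones parameters and acetate-derived carboxylate charges, leaving water and neutral groups unchanged. I am confident this is a sound set-up for the relative binding free energy.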